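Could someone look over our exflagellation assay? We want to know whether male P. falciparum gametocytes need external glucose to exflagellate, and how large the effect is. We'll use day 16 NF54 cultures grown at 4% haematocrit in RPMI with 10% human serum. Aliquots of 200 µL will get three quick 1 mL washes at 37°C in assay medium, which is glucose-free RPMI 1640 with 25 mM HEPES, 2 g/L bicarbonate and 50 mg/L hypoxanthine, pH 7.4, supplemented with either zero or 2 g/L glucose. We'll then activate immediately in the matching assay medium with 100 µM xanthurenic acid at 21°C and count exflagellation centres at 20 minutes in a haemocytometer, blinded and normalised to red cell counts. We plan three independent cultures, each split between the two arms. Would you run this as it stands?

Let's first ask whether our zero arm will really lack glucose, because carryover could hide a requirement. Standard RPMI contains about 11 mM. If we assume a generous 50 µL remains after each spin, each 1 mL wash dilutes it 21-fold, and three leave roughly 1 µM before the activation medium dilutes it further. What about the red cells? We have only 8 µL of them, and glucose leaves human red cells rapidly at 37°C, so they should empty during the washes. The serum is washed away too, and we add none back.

Our zero is therefore convincing, but the effect size also needs a steady denominator. We will divide by counts from cells given glucose in a medium that otherwise differs sharply from the one they grew in. Splitting each culture cancels differences in male numbers, but it cannot rescue a pair whose glucose arm barely responds, and we have only three pairs. We are assuming that exflagellation is reliable without serum.

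No amount of thought about the design would settle that assumption, and it has taken experimental evidence, still limited, to suggest that it fails. Serum-free gametocytes do exflagellate with glucose, but very inconsistently between experiments, so even one good pilot could mislead us. Keeping about 0.1% human serum gives full activity with glucose and none without it, whereas the customary 10% carries enough glucose to erase the difference.

Let's put 10 µL of human serum into each 10 mL of assay medium before splitting it into the two arms, and use those media for both washing and activation. Serum holds about 5 mM glucose, so our nominal zero becomes roughly 5 µM. Because serum pools may differ, we'll check the glucose arm against a sample with glucose and 10% serum in all three cultures. We can then take the paired counts at 20 minutes as our measure of the effect.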